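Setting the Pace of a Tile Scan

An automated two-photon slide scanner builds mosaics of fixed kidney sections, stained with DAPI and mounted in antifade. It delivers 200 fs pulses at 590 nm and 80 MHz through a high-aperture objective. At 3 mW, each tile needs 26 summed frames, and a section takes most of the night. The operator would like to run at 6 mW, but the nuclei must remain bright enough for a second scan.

Judge the change by the bleaching per finished tile. If signal grows as power to the exponent s and bleaching rate as power to the exponent b, a power ratio r multiplies the frames needed by r^(−s) and the bleaching dose by r^(b−s).

The familiar choice of s = 2 and b = 3 predicts eightfold faster fading and twice the dose. Bleaching exponents differ between dyes, however, and cubic behaviour is an unsafe default for DNA stains. For mounted DAPI under these conditions, b lies above 1 but no higher than 2, and s is about 1.7. Doubling power thus speeds fading two to four times while cutting 26 frames to about eight. The dose becomes 0.6–1.2 times its former value, so the second scan should be little affected.

These estimates have limited support, and saturation above roughly 7 mW makes further increases less favourable. Plan on the upper figure. On spare tiles, measure signal per frame, S, and fading rate per frame, k, at three powers, then choose the fastest setting with acceptable k/S.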